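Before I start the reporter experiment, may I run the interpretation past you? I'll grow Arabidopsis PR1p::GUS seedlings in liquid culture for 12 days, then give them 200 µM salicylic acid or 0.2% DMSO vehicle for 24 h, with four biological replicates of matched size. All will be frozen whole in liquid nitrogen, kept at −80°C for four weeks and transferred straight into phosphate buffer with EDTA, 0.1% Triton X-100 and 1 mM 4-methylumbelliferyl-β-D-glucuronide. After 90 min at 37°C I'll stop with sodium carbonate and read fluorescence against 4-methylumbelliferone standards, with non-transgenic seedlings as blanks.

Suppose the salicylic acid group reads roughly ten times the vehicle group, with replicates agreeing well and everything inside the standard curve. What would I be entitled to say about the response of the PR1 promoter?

Fluorescence here reflects both the amount of active GUS and its access to substrate, so freezing deserves consideration. GUS is a robust enzyme that generally keeps well in tissue at −80°C, and a single thaw, together with Triton, helps substrate enter. Absolute activity may differ from that of fresh seedlings, but both groups receive the same handling. To create the result, recovery or permeability would have to differ about tenfold between treatments, which is implausible for seedlings of matched age and size.

Carried-over salicylate is also fluorescent, but it is excited near 300 nm and should contribute very little at the usual 4-methylumbelliferone settings of about 365 nm excitation and 455 nm emission.

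The result would therefore support the conclusion that 200 µM salicylic acid strongly activates the PR1 promoter in this line, giving roughly tenfold more GUS activity than vehicle after 24 h, once blanks are subtracted. Because GUS is stable, that figure describes reporter accumulated across the whole seedling. It need not equal the fold change in transcription rate or endogenous PR1 mRNA, and it will be less precise if the vehicle readings lie close to the blank.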